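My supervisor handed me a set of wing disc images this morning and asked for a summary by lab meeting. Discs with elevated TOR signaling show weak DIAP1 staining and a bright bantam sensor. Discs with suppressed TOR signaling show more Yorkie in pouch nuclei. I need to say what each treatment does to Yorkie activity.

A quick summary would invent Yorkie inhibition in the first group and could get the second backward. High TOR can lower both DIAP1 and bantam without detectably changing Yorkie activity, so their agreement settles little. Low TOR leaves Yorkie more nuclear and less phosphorylated, yet binding and activating its targets less.

I need fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter, each checked against Yorkie knockdown. If readouts conflict, I will measure enhancer occupancy by chromatin immunoprecipitation. I will claim reduced activity only where transcription falls.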